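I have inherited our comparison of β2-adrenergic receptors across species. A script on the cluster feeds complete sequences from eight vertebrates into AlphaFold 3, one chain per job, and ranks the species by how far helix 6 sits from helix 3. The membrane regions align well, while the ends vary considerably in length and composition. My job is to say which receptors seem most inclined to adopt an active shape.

This ranking could reflect how the predictor handles each tail. It can lodge a disordered C-terminus in the G protein cavity, where it may prop the helices apart like a partner. Masking low-confidence residues won't help me, because the helices were built around them.

I'll count insertions for each species, end every input at the same aligned position just past helix 8, and predict about 100 fresh models apiece. After confirming that helix 8 still folds, I'll remeasure the spacing. Differences that vanish implicate the tails, and those that survive become candidates for a signaling assay.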